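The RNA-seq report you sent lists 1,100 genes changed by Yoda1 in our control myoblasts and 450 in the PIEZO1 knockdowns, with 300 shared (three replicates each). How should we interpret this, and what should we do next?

The counts suggest that much of the Yoda1 response depends on PIEZO1, but the 800 control-only genes aren't proven targets, because some will have narrowly missed significance in the knockdowns. The 300 shared could reflect residual channel or off-target effects, and the 150 knockdown-only genes may partly be threshold noise.

1. Check knockdown efficiency and replicate clustering, since one noisy sample could shrink the knockdown list.
2. Fit all twelve samples in DESeq2 or edgeR with a knockdown-by-treatment interaction, which directly tests whether responses differ.
3. Plot Yoda1 log fold changes in knockdowns against controls. General flattening suggests a weakened PIEZO1 response, while genes on the diagonal may be independent. Before calling those off-target, use validated null clones to exclude residual channel.
4. Run pathway enrichment ranked by the interaction statistic, as triplicates limit power for individual genes.
5. Validate five to ten hits by qPCR with an independent knockdown. Check any later protein changes separately, since Yoda1's slow effects often disappear with PIEZO1 loss, but not always.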